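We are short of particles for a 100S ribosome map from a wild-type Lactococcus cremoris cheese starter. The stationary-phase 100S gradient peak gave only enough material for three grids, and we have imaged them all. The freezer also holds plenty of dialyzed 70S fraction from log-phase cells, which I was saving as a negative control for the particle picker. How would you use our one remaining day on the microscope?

Screen that 70S fraction, because it may contain many of the dimers you need. Lactococcal hibernation promoting factor (HPF) is the long, self-dimerizing kind, and single ribosomes carrying it probably catch vacant partners after fractionation. Using them as negatives could teach your picker to reject real particles. A proper negative requires cells without HPF or its C-terminal domain.

1. Tally dimers (D) and monomers (M) manually in some images of each sample, then compute the on-grid paired fraction, 2D/(2D+M). Evidence across preparations is thin, so let this count decide whether you collect all day.
2. Check the picker against those images. Pick by hand if it miscenters dimers and monomers survive classification.
3. Verify that the pairs meet through a consistent 30S–30S interface, in whatever rotational states occur.
4. Run old and new dimers through one classification, retaining their origins, and combine them if they intermix.
5. Apply a soft mask to one ribosome or subunit for the final refinement.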